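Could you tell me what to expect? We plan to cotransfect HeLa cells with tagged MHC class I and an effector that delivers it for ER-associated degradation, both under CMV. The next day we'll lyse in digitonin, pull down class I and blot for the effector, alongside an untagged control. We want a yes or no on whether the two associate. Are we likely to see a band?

Yes, provided they form a complex that survives your lysis. I did pause over the strong promoter, because a protein made in bulk can exceed the systems that dispose of it. In HeLa, CMV-driven class I can remain largely stable while bound to its effector, probably because the degradation machinery saturates. Someone measuring turnover would underestimate it, and should express the substrate from a weaker promoter such as SFFV U3.

That error, though, requires a question about degradation, and yours concerns association alone. Saturation may well occur in your cells, but it would preserve the very complexes you want to catch. Keep both CMV constructs and run the pull-down as planned. Effector in the tagged sample, with none in the untagged control, gives you your yes.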